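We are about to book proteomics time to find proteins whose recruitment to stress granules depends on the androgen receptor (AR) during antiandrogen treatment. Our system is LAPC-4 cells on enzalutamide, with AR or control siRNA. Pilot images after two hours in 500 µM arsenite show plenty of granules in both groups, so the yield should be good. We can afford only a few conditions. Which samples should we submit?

Hold the booking until imaging identifies a condition in which AR affects assembly. Your pilot treatment gives plenty of material, but AR's effect on assembly disappears beyond about 100 µM arsenite, probably swamped by general stress. Two hours is also well past the point at which knockdown cells catch up. Similar protein lists from those samples would tell you little about AR's supporting role.

First, set the dose. Give control-siRNA cells 24 hours of vehicle or 10 µM enzalutamide, followed by an hour of 0, 10, 20, 50 or 100 µM arsenite. Use the lowest dose at which drug-treated cells clearly form granules while either treatment alone looks like untreated cells. Enzalutamide makes AR-positive cells more sensitive, so this may be only 20 µM. The midpoint of the vehicle curve would be too harsh.

Second, set the harvest time. Image both siRNA groups under the combination at 30, 60 and 75 minutes. You are looking for fewer positive knockdown cells at 30–60 minutes, with recovery around 75. Those timings have a thin basis and may differ in LAPC-4, so follow your controls and reproduce the lag with a second siRNA.

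Third, check the interpretation. Total G3BP1, YTHDF3, YB-1 and CAPRIN1 should be unaffected by knockdown. Image a degrader-treated group too, confirming that it retains AR mRNA. If it assembles normally, your phenotype probably reflects loss of the transcript. Your existing pilot already shows that both siRNA groups are capable of making granules.

Finally, submit replicate control and knockdown samples given enzalutamide plus the calibrated dose, harvested when the gap is clearest. Grow more cells if yield is low, and leave the arsenite where it is. If funds permit, add a pair harvested after catch-up, because a protein that looks depleted early may simply reflect there being fewer granules at that moment.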